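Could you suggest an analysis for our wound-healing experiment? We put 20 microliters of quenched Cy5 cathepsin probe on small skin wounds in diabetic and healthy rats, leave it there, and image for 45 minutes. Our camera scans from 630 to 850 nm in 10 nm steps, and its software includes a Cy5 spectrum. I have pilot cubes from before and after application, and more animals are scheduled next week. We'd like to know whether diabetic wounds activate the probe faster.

Replace the supplied spectrum with two that you measure on the rats. Probe that hasn't reacted still fluoresces, possibly with a different spectral shape, and your software will mostly read it as activation. If it gradually collects in a deeper wound, that wound will look faster even after first-frame subtraction.

Next week, also put a drop on unbroken skin and image it immediately for your intact spectrum. Get the activated spectrum from a wound at its peak. Remove each site's own autofluorescence from these, and keep the camera settings unchanged throughout.

Add tissue and stage spectra from the pre-application cube, then unmix the whole series against those four with nonnegative weights. Total the activated channel alone, subtract its pre-application value, divide by treated area, and compare the curves.

Check that skin stays low in that channel, that an inhibitor blunts the wound signal, and that the peak-normalized probe spectra differ beyond replicate scatter. Support for this approach is narrow, so rerun without the intact spectrum to gauge its effect. If the two won't separate stably, use one dye spectrum with baseline subtraction and keep the inhibitor control.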